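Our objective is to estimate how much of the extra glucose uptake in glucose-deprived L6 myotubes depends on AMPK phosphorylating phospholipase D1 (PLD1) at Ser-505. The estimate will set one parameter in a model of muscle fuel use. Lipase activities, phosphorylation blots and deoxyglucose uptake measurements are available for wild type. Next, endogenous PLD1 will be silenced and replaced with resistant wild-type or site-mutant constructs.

Use S505Q for the estimate, and confirm its resting lipase activity before examining deprivation responses. Glutamine prevents phosphorylation at this position while leaving the enzyme working. The conventional alanine reportedly eliminates basal activity, so it could assign everything PLD1 does for uptake to one phosphate and inflate the parameter. Support for this choice is sparse, which makes our own check essential.

We will calculate (M − V)/(W − V) from unstimulated lipase activities in mutant, wild-type and empty-vector cells, respectively, at matched construct expression. Acceptance requires a value near one, judged against replicate variation. If no substitution qualifies, we will report no estimate. Extending the model to an untested site will require both alanine and glutamine mutants, selected by the same criterion.

The dependent share will be one minus the ratio of the mutant's absolute uptake increase to the wild type's. We will report baselines and fold changes alongside it, and verify intact AMPK activation and reduced mutant phosphorylation. Catalytically inactive PLD1 will show the effect of complete enzyme loss on uptake.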